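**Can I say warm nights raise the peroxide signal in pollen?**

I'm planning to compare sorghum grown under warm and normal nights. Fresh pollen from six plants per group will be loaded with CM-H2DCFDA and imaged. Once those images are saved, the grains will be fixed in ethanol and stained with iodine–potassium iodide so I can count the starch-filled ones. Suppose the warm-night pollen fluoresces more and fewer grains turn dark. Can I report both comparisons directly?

Yes, you can report them directly.

Potassium iodide complicates ROS work when it is given to living tissue as a scavenger and the resulting phenotype is put down to H2O2 loss. Used that way, it alters superoxide staining too. The signal goes up in Arabidopsis petals after multiple applications, going by unscored images from a lone dye, whereas other labs find it goes down in ROS-overproducing mutant or pathogen-exposed roots. People doing those experiments need to stain for both species to see which way their tissue responds.

Your pollen meets iodide only after it has been imaged and fixed. Dead grains cannot mount a stress or feedback response, and nothing added at that point can affect dye readings already saved. The iodide is simply there to keep iodine dissolved for the starch stain.

Go ahead with your usual analysis. Image both groups at the same settings, subtract background, and average the grains within each plant. Then compare the six warm-night plants with the six controls, reporting relative CM-H2DCFDA fluorescence and the percentage of starch-filled grains.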